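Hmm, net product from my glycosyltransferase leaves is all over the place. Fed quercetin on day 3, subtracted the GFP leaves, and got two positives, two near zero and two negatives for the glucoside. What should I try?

Most likely the leaf's own glycosyltransferases are converting quercetin, so you're subtracting one large, variable number from another. Assuming this is benthamiana, that background is expected, and your result doesn't yet say whether the enzyme works.

1. Look at the unsubtracted values first. Substantial glucoside in the GFP leaves confirms a background problem. If both sets are near the detection limit, suspect delivery or expression.

2. Check individual isomers against standards. The host readily makes 3-O-glycosides, so a different attachment position could give you a much cleaner signal. Look for diglycosides and malonylated products too, and separate rutin chromatographically, since it can fragment in the source and mimic the glucoside.

3. Repeat with enzyme and GFP on opposite halves of the same leaf, using six to eight plants, matched ODs and p19. Include unfed patches of both, and analyse the paired differences.

4. Make feeding consistent, because quercetin precipitates and oxidises readily. Try a fresh 100 µM solution in pH 5.6 buffer with 1% DMSO, and sample at about 2, 6 and 24 hours. Early samples may reveal a difference before the host catches up.

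If background still dominates, assay desalted leaf extracts with 100 µM quercetin and 1 to 2 mM UDP-glucose at pH 7.5 and 30 °C for 10 to 60 minutes. Purified tagged enzyme from E. coli is cleaner still, and I'd go straight there if you only need to know whether it accepts quercetin.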